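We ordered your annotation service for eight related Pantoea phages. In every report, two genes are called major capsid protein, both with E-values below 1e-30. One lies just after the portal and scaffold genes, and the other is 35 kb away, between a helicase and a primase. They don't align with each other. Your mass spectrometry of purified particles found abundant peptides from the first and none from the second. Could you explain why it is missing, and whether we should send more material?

Please don't send more material. The second protein is most likely absent because it isn't part of the particle, and our report has probably mislabelled it. The first gene is your major capsid protein: it sits in the expected position after the portal and scaffold, and its abundant peptides confirm the assignment.

The second gene's position between a helicase and a primase suggests a role in replication. The likeliest explanation is that it matched a database family that was itself wrongly named, and the name was carried over automatically. A low E-value shows that two sequences are related, but says nothing about whether the label is right. Because your eight phages are related, the same error would recur in every report. Less likely, the match covers only a shared accessory domain, or the gene is a real capsid homologue acquired from another element. Neither position nor the lack of alignment settles this alone, since phage genomes are mosaic and capsid proteins can share a fold with little sequence similarity.

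The quickest check is for us to examine the hit behind that call, including how much of the protein it covers and whether its name has any experimental support. We should then search the protein with HHpred against PDB and Pfam, using the first gene as a positive control. A true major capsid protein from a tailed phage should match the HK97 fold. If that is inconclusive, a predicted structure searched with Foldseek is the next step. None of this needs new samples.

We should then correct all eight reports, giving the second gene a putative function only if a structural match covers most of the protein and fits the neighboring genes, and otherwise calling it a hypothetical protein. We should record the original label, database release and evidence, and check the reports for other duplicates of normally single roles. Please hold any GenBank submission until then, or update the records if they are already deposited, so the label doesn't spread. If you have used the capsid annotation to extract genes for a phylogeny, check that only the first gene went in.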